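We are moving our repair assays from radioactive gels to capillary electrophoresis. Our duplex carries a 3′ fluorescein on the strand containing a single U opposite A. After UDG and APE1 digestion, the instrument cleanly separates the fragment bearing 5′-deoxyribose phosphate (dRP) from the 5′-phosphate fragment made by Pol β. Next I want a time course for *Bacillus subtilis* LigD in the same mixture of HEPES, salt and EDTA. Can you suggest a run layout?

Build the layout around whether the missing nucleotide gets replaced. LigD apparently needs the upstream end to touch the downstream duplex before it removes dRP, and your digestion leaves them one position apart. Although cleavage itself needs no metal, closing that distance does. Your present mixture would probably produce a flat time course on any detector.

Remove excess EDTA, supply 0.6 mM MnCl₂ and prepare three series. The first receives no nucleotide, the second 10 µM dTTP and the third 10 µM UTP. Expect release in the latter two, with UTP favouring sealing. Do not substitute ddTTP to simplify the traces, because it is inserted poorly.

Begin near 60 nM LigD at 30°C and sample across 30 minutes. That concentration suits roughly 1 nM radiolabelled DNA, so titrate it for your fluorescent substrate. Stabilise each aliquot on ice with 100 mm fresh NaBH₄, meaning a final concentration of 0.1 mol/L, and desalt before injection.

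Assign the adenylated and sealed peaks too, since both can appear without ATP. Divide their area plus the 5′-phosphate area by that total plus remaining dRP. Use matched enzyme-free injections to correct for uncut DNA and spontaneous decay.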